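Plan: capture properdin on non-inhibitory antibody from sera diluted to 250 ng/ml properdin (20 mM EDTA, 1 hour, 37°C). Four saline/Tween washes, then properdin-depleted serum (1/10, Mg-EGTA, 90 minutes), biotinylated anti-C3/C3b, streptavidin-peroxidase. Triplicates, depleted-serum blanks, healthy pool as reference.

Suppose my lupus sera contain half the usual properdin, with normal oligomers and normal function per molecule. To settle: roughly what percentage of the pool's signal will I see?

Let's start with what reaches the well. If the pool contains roughly 20 µg/ml properdin, we dilute it 1/80 and the lupus sera 1/40. Both then supply 250 ng/ml, about 5 nM in subunits. With the same oligomers, we capture the same amount, so the twofold deficit has disappeared.

We do add twice as much lupus serum, though. Could C3b or hydrolysed C3 ride along on properdin and inflate the signal? At roughly 1 mg/ml serum C3, we have about 70 versus 140 nM during capture, and less in patients with low C3. If around 1% is hydrolysed or activated, that gives us about 1 nM ligand. Individual contacts with properdin are weak, with dissociation constants roughly in the high nanomolar to micromolar range, so we expect about a percent occupancy or less. EDTA prevents new convertase formation, and four washes remove loosely bound material.

Against that, the depleted serum supplies roughly 500 nM C3, about a hundred times the properdin offered, with magnesium and 90 minutes for amplification and covalent deposition. Carryover would need to be a sizeable fraction of this deposit to matter, which is unlikely. If C3 runs down or deposition plateaus, it does so equally in both sets of wells, because they have the same properdin load and reagent serum.

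We should therefore see about 100% of the pool's blank-subtracted signal. The assay measures function at matched properdin input, and the halved serum level will show up in the concentration measurement used to set the dilutions.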